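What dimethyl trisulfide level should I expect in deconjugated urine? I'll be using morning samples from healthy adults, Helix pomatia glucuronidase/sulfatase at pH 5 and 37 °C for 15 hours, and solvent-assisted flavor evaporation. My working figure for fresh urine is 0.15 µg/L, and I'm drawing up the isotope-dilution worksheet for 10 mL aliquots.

You're estimating an "after" from a "before", and the natural shortcut is to ask whether the molecule looks as though it has a bound form. That shortcut misses whatever an incubation produces from unrecognized ingredients of the sample.

Here it would have you see no conjugation site, enter 0.15 µg/L and add 1.5 ng of standard. Your typical sample would then land far above a 5:1 calibration limit and need preparing again.

Expect something nearer 2.4 µg/L. Dimethyl trisulfide goes up about 16-fold with this procedure, and methional, another unlikely candidate, about 11-fold. These are observations from a small evidence base, but they are a better guide to spiking than structure is. Enter 24 ng of labeled trisulfide, added once incubation ends, and tune it toward 1:1 on several people's urine. Report the increase as "released or formed by treatment", since its origin is unknown.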